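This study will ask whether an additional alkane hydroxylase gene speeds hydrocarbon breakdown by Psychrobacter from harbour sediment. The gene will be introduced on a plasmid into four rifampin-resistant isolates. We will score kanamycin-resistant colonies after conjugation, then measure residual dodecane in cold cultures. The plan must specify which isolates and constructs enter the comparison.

Eligibility will be decided for each isolate before cloning, because blank plates from a finished construct would not distinguish a harmful insert from an unsuitable backbone. Although pBBR1MCS-2 works in Psychrobacter sp. D2, anecdotal evidence indicates that some strains fail to establish it, and laboratories' outcomes vary.

Each isolate will receive empty pBBR1MCS-2 and, if available, the native-replicon shuttle pPS-BR in parallel triparental matings on LB at 22 °C. After two days, mixtures will be selected for three days on kanamycin (20 µg/ml) and rifampin (50 µg/ml). A positive score requires clear no-donor and no-recipient plates, confirmation that colonies are Psychrobacter, and recovery of the plasmid.

Isolates negative for both vectors will be held back while we verify transfer into a permissive host and investigate selection and restriction. They will not be counted as poor degraders. Degradation cultures will contain kanamycin, since retention without it cannot be assumed. Isolates that accept the plain vector will use it, and those accepting only pPS-BR will use the shuttle, each against its matching empty-vector control.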